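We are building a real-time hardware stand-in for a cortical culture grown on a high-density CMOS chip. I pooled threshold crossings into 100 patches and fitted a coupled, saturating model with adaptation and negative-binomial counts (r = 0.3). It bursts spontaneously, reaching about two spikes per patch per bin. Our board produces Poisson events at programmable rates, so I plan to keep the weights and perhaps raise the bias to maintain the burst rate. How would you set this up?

Your model's bursts arise when excitation holds rates near saturation. Unusually large counts add little there, but consecutive zeros can break the feedback, so overdispersion apparently serves as the off switch. With your weights, Poisson events should give frequent, overlong bursts, which extra bias would probably worsen. Expect scarce bursts if you instead refit under Poisson.

Leave the bias alone. Multiply each patch's rate, in every bin, by a fresh independent Gamma(shape 0.3, scale 1/0.3) value, restoring your distribution exactly. Evidence for the lengthening is thin, so measure durations with and without that multiplier.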